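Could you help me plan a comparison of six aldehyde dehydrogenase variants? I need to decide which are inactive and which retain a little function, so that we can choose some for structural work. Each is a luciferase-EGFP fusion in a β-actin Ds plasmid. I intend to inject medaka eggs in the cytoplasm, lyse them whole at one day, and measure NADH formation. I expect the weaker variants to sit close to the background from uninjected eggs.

Raise expression first, or weak variants may look dead. Reclone under ef1αA and inject into the yolk, which together should give about 3.5 times the activity. You need both changes, because ef1αA, β-actin and mRNA are roughly equivalent in cytoplasm, and yolk strongly favors only ef1αA.

Use 2–4 nL per one-cell egg, containing 10 ng/µL Ds plasmid and 100 ng/µL Ac mRNA. Allow 25% extra eggs for losses. Evidence across proteins is thin, so try your wild type at both sites first. Then classify variants by background-subtracted activity divided by luciferase from the same lysate.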